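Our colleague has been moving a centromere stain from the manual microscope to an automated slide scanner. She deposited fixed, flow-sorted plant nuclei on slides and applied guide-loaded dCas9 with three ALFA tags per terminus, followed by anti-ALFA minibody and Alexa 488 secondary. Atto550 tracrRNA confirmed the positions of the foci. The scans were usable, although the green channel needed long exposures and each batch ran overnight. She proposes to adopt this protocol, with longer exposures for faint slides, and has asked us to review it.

Replace the protein with one carrying six ALFA tags per terminus before settling the scanner settings. Changing the instrument does not change how much antibody each bound dCas9 recruits. With minibody and secondary, fluorescence grows nearly in step with the number of tags from three up to twelve in total, so her probe delivers roughly half of what it could. Longer exposure collects more background along with the foci, and costs time and bleaching.

She should stop at six per terminus, because twelve per terminus gives poorer labelling against a higher background. Inserting short linkers into her present arrays would make no detectable difference.

The size of the gain is not well established beyond one abundant plant repeat, so she should scan both proteins at equal concentration with identical settings. For 25 to 50 nuclei each, she should subtract the nuclear background outside the foci from each channel's focus intensity, then divide green by red. She should also inspect raw brightness and background, since this ratio can conceal weak binding. If the gain holds, she can shorten the green exposure.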